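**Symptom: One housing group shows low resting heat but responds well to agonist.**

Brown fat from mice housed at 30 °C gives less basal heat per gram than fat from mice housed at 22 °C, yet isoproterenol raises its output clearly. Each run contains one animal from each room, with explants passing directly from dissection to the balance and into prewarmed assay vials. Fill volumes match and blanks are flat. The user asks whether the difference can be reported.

**What to consider.** A low baseline with a strong agonist response can arise when explants spend hours on ice before loading. Such storage, even in BIOPS, can remove around half of brown fat's basal heat while leaving stimulated output intact. Where a wait is unavoidable, tissue belongs in DMEM at 37 °C for no longer than six hours.

**What applies here.** These explants went directly into warm vials. They were neither stored nor chilled, so that artifact cannot explain the difference. Lower heat per gram is also biologically plausible, because brown fat becomes less active and stores more lipid when mice live near thermoneutrality.

**Action.** Keep the protocol and analyze the runs normally. Leave out roughly 45 minutes of equilibration, subtract the medium-only signal and express heat per gram over an identical period before the cumulative traces flatten. Average the explants from each animal, then compare housing groups with animals paired by run. Report the basal difference and its confidence interval as a housing effect, alongside absolute stimulated output. No additional holding experiment is needed.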